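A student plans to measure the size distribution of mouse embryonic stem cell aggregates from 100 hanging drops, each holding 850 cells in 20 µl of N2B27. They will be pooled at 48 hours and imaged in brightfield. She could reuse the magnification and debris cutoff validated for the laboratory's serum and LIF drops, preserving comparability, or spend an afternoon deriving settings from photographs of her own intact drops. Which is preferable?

An inherited filter contains an expectation of what a real object looks like. If new conditions change the objects, the filter removes the evidence of that change, and whatever passes through appears to confirm the expectation.

The laboratory's cutoff suits a single aggregate containing all of a drop's cells. Applied to smaller aggregates, it may reject them as debris, raising the mean size and narrowing the spread. The student might even retain about 100 objects and take that as proof of complete recovery.

In N2B27, however, drops of about 800–1,000 mouse ES cells typically contain several aggregates of unequal size. Why they differ from drops with serum and LIF is unknown, and no dependable count is available.

She should therefore derive new settings. Shortly before pooling, she photographs about ten intact drops and calculates the mean number of aggregates per drop, k. She chooses magnification, field count and cutoff to include the smallest aggregates, and reports counts per drop with the full size distribution. Finally, she compares the pooled count with 100 × k × the expected fraction recovered. A large shortfall suggests loss, fusion or an excessive cutoff, even if the total equals the number of drops.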